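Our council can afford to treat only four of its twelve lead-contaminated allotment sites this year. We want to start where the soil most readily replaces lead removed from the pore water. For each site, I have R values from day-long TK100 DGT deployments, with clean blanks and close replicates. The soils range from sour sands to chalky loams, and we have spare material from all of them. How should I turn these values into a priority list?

Remeasure the spare soil with Chelex samplers before ranking anything. TK100 releases protons, which probably dislodge sorbed lead and can inflate R about three- to tenfold, however good the replicates. Weakly buffered sands are likely to gain most, so your budget could go to the wrong sites. Even chalky soils can be affected, and no single divisor will repair the order.

Rank resupply by R = cDGT/csolution, using the Chelex concentration and matching pore-water lead. Until those results arrive, treat your existing values only as upper bounds.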